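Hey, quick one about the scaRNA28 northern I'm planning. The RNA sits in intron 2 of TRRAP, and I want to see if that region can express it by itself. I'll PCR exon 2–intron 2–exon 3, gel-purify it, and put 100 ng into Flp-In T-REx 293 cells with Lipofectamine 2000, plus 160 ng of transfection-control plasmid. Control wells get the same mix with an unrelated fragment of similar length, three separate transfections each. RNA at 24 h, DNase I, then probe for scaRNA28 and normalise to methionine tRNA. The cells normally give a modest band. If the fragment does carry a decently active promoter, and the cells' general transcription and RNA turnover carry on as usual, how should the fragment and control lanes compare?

A PCR fragment has no vector promoter, so once it reaches the nucleus, making appreciable RNA depends on sequences within it. Any scaRNA28 it produces should be bound by the usual proteins and trimmed to its mature size, adding to what the cells already make from TRRAP.

Linear DNA does get degraded, but 100 ng of a fragment a few kilobases long is roughly tens of billions of molecules. Even if only a small fraction reaches nuclei intact, that should far outnumber the endogenous copies, and 24 hours gives the RNA time to accumulate.

So with a decently active promoter, the fragment lanes should show a clearly stronger scaRNA28 band at the normal position, while the control lanes keep the modest endogenous band. Methionine tRNA should be similar throughout, so the increase will hold after normalisation, though the fold change will depend on transfection efficiency. Seeing that across all three transfections, with comparable transfection-control signals, would support the region being able to express scaRNA28 by itself.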